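A test keyed to one property misses variants that lack it. Plankton ecologists count the symbiont Richelia by its orange fluorescence, but inside certain diatoms it glows red, for unknown reasons, like the host's chloroplasts. Occupied cells look empty until they are crushed and the symbiont is identified by shape.

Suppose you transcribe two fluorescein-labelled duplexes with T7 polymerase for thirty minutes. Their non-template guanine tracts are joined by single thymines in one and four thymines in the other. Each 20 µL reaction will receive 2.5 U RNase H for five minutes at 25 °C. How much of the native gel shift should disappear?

Digestibility, like orange colour, may belong to only part of the population. Expect the slower band to go and some of the faster to remain, especially with single thymines. That R-loop carries a DNA G-quadruplex whose stability probably protects it, so subtraction can undercount the two templates unequally. Not every lab sees resistance.

1. Quench with 10 mM EDTA and 0.08% SDS, without heating.
2. Report both bands as fractions of the undigested lane.
3. Replace GTP with ITP plus GMP, which should abolish both, and separately with 7-deaza-GTP plus GMP, which should abolish only the slower.
4. Withhold any band matching untranscribed, quadruplex-folded DNA.
5. Check resistance with digestion time courses at 25 and 37 °C.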